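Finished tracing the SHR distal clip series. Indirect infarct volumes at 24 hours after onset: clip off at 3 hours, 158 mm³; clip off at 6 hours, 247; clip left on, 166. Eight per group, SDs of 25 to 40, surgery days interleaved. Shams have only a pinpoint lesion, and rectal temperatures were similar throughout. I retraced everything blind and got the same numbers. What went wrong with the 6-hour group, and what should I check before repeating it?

Probably nothing went wrong. Permanent occlusion is not a ceiling on infarct volume, and this looks like reperfusion injury: by 3 hours, SHR cortex has little left to salvage, and reopening at 6 sends blood into badly damaged vessels that may leak and extend the injury. An 81 mm³ excess over permanent occlusion is well beyond your scatter. Late reflow doesn't always do this, so confirm it in your preparation.

- Check existing sections for hemorrhage, IgG leakage and neutrophils, and see whether the infarct extends into additional cortex.
- Compare hemispheric swelling, since indirect correction can't fully remove edema effects.
- Check the records for longer anesthesia, high glucose or vessel trauma during late clip removal, the main alternatives.

In the repeat, confirm reflow by Doppler and give the permanent group a matching 6-hour reoperation with the clip left on. If the gap persists, reflow is the likely cause. A 72-hour or 7-day cohort will show whether it adds damage or only accelerates it.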